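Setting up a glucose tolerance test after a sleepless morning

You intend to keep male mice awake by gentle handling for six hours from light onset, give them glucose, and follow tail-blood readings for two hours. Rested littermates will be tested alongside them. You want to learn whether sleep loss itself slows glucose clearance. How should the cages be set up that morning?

Most people would leave chow in every cage, but feeding differences can masquerade as impaired glucose tolerance. Depending on the lab, handled mice may more than double their intake, or eat little extra and finish around 5% lighter than usual.

Check your own animals' intake and weight against baseline mornings and rested controls. If eating increases, match rations or give both groups only water for the six hours, then recheck weight. If weight drops, equal food won't suffice. The remedies there are unproven, but start by adding sleeping mice fasted to the same weight loss.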